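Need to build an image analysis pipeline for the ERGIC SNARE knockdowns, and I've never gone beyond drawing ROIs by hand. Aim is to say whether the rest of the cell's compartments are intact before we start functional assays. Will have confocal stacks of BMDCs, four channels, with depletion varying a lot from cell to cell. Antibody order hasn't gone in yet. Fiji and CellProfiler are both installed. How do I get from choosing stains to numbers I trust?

I'd measure each compartment against SNARE depletion cell by cell, which makes your variable knockdown useful.

- Stain with DAPI, phalloidin, anti-SNARE and one rotating marker: GM130, calnexin, EEA1, LAMP1, IRAP or syntaxin 6. The last two mark storage endosomes, which support cross-presentation and may vanish after Sec22b knockdown while ER and lysosomes look normal. Check host compatibility before ordering, and avoid other SNAREs as references, since they may shift too.
- Include non-targeting and secondary-only controls. Image at 63x with 0.3 µm steps and fixed, unsaturated settings.
- Batch sum projections in Fiji. In CellProfiler, segment nuclei, grow cells using phalloidin, and measure background-subtracted intensity, puncta count, size and radial distribution. Score peripheral syntaxin 6 separately from its Golgi pool.
- Check outlines on 20 blinded cells, including depleted ones, then lock the settings. Use Cellpose if dendrites defeat segmentation.

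Aim for 50 to 100 cells per condition in each of three cultures, treating cultures as replicates. A brefeldin A control confirms you can detect Golgi disruption. Confirm any loss by rescue, since hairpins can act off target.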